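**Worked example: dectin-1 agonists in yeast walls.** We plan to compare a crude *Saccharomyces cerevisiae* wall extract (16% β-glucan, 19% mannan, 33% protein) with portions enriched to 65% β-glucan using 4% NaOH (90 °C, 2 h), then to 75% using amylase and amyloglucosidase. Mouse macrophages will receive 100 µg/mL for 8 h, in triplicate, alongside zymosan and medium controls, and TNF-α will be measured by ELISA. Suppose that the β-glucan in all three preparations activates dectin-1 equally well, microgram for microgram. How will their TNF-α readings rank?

My starting point is that the wells receive 16, 65 and 75 µg/mL of β-glucan, so dectin-1 stimulation should rise with purity. TNF-α will follow only if nothing else that matters changes.

What else does hot NaOH do? It strips mannoproteins and hydrolyses lipids, destroying the wall's Toll-like receptor activity, notably through TLR2. This is essentially how zymosan is converted to depleted zymosan, which still engages dectin-1 but induces much less TNF-α. In ordinary resting mouse macrophages, dectin-1 alone drives phagocytosis well but TNF-α weakly, while combined dectin-1 and TLR signalling is strongly synergistic.

Is that enough to overturn a four- to fivefold glucan advantage? I think so. The crude extract still supplies a substantial glucan dose together with those co-stimuli, and extra glucan cannot readily replace the missing signal. GM-CSF-primed cells could narrow the gap, but no priming is described. Zymosan and medium controls would both look fine regardless.

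The enzymes could also introduce endotoxin, lifting the 75% preparation. That would require appreciable carryover after washing, so I'd check it without making it my prediction. Their intended job, removing glycogen, adds only about 15% more glucan per dose.

I expect the crude extract to give the most TNF-α, probably by severalfold, with the 65% and 75% preparations both low and close together. That ranking would not measure their dectin-1 activity. To separate the contributions, I'd use a dectin-1 reporter or TLR2-deficient macrophages, and add a TLR2 agonist back to the purified material.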